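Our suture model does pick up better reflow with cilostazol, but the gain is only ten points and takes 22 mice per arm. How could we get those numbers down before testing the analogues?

I would reduce measurement noise first, then try to enlarge the reflow deficit. At 80% power and a two-sided alpha of 0.05, your numbers imply a standard deviation near 12 points. Cutting that to eight needs about 11 mice per arm, as does widening the effect to 15 points. Achieving both needs about six.

1. Tighten the readout. Use a fixed Doppler probe or laser speckle with preset regions, and average over several minutes at the time your existing curves separate most. Keep temperature and anesthetic depth steady.

2. Adjust for pretreatment differences. Use one surgeon, randomize within days, and include pretreatment flow as a covariate. A correlation of 0.5 with outcome saves about a quarter of the animals, and you can check this in your existing data.

3. Give the drug more to correct. If controls recover to 80 or 90%, you are near a ceiling. Remove any heparin and pilot a collagen coating, which activates platelets and can keep flow low after withdrawal. Dip heat-blunted nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by weighing a batch before and after. It is not well established and may not widen cilostazol's effect. Alternatively, swap silicone tips for bare nylon, which may provoke more endothelial injury, or extend occlusion by 15 to 30 minutes. All can increase deaths and scatter, so judge them by effect divided by standard deviation, counting losses.

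4. Check dosing. Exposure should be near its peak at withdrawal, and cilostazol dissolves poorly, so an uneven suspension adds noise.

Try any surgical change in five or six vehicle mice, staining for platelets and fibrin to see whether the added deficit is thrombotic, then confirm that cilostazol reverses it. Size the main study conservatively, since small pilots give unreliable variances. If the window stays narrow, consider a distal ferric chloride model, although it tests thrombosis more than reflow after mechanical recanalization.

The largest saving may come from ranking analogues by PDE3 inhibition, platelet inhibition and exposure, then testing only the best two or three against shared vehicle and cilostazol groups. Showing that one beats cilostazol will usually take far more mice than beating vehicle.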